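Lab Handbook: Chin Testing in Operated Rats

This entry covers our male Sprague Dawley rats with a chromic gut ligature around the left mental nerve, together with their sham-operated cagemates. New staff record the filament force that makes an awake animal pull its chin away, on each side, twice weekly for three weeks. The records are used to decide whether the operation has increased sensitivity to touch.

The usual approach borrows the 15 g paw kit and treats the opposite side as the control, which clips readings and can invent hypersensitivity.

1. Train rats to rear and eat uninterruptedly from your fingers, because this bares the chin and curbs curiosity.
2. Use filaments reaching 40 g, because eating rats respond at around 16–32 g.
3. Check each side against its preoperative value and shams, because the intact side's threshold can rise and leave the ligated side looking sensitive.

These figures rest on one laboratory's experience, so confirm the range with three baselines.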